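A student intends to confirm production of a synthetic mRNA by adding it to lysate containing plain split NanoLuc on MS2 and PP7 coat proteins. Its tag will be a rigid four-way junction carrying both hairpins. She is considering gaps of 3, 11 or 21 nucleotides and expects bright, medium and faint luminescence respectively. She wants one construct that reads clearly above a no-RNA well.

Question 1. Is her predicted ranking right?

No. Three nucleotides is bright, 11 is dark and 21 recovers partly, so distance alone misleads.

Question 2. Would darkness at 11 prove that the halves face apart?

No. Helical phase is the leading explanation, but a misfolded tag could look identical.

Question 3. What should she build?

A new reporter, scaffold or spacer would require screening lengths by measured brightness. For her assay, she should build M-3-P (MS2 first, 3 nucleotides, then PP7), pairing SmBiT with the MS2 coat protein and LgBiT with the PP7 coat protein.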